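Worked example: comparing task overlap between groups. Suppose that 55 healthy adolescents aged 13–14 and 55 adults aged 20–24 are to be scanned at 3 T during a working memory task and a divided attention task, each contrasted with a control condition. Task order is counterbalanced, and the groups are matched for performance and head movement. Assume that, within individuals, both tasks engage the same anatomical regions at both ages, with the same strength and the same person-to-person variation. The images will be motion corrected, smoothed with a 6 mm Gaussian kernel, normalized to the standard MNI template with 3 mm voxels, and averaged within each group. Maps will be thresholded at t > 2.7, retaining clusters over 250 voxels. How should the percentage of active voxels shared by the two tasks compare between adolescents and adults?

Overlap between thresholded group maps depends on where activation lies, how strong it is relative to its variability, and how many people contribute. Here the regions, strength, between-person variation and sample sizes are the same, and performance and movement are matched. Any systematic difference would therefore have to enter through measurement or processing.

The main candidate is normalization to an adult template. If adolescent brains aligned less accurately, their activations would be more scattered in standard space. This could blur neighbouring task regions together or push weak edges below threshold, changing the overlap. To matter, the additional misalignment would need to be an appreciable fraction of the effective resolution, probably several millimetres. By 13–14 years, however, brain size and the major folding pattern are essentially adult, and normalization removes most remaining size differences. The extra error is likely to be roughly a millimetre or less, which is small beside 6 mm smoothing and the anatomical variation already present in both groups.

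A second consideration is the cluster rule. At 3 mm resolution, 250 voxels occupy 6.75 ml, so a borderline cluster could survive in one group and disappear in the other. This can move the observed percentage noticeably, but with equal signal, variance and degrees of freedom, it favours neither age. The large frontoparietal clusters typical of these tasks should generally survive with 55 participants.

The percentage of shared active voxels should therefore be about the same in adolescents and adults, provided that the same denominator is used, such as voxels active in either task. Small differences in either direction would reflect sampling and thresholding, and the adult template is unlikely to create a meaningful age effect.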